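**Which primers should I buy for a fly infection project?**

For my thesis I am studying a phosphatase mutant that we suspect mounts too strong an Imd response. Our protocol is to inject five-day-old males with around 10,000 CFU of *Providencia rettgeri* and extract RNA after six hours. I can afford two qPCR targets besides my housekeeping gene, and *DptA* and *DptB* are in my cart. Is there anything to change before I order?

**Accepted answer:** Buy *Attacin D* as your main target and *Defensin* as your second. With that protocol, both Diptericins can match wild type even when a real negative regulator is gone, so you could wrongly abandon your hypothesis. *AttD* relies only on Imd in this setting and still responds to excess signaling.

Run infected and unchallenged flies of both genotypes. Subtract the housekeeping Ct from each target Ct, subtract the infected wild-type average, and convert the resulting ΔΔCt with 2^(−ΔΔCt).

If both targets increase, your phosphatase may restrain the whole pathway, as Pirk does. If only *AttD* increases, it may resemble Pickle, which represses transcription driven by Relish alone. Toll's contribution to *Defensin* in this infection can hide that kind of effect. Either way, confirm by rescue.

Labs don't all agree on these readouts, so borrow a *pirk* mutant and make sure your assay detects its excess response. If you switch stimuli, recheck that induction vanishes without *Relish* and survives without *spätzle*, since even *AttD* can become dependent on both pathways.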